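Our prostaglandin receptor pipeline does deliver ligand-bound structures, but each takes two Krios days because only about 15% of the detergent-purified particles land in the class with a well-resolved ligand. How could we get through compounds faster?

I'd first try to raise the fraction of receptor with ligand bound, since going from 15% to 40% would bring you under a day per compound. Your existing data should show whether that is the limit. Look at what the other 85% are, using focused classification without alignment around the receptor.

If they are good receptors with empty or ambiguous pockets, suspect occupancy. Lipophilic prostanoid ligands partition into micelles, so the free concentration can be far below what you added. Include compound from the membranes onward, typically at 10 µM, and top up to 50 to 100 µM before freezing, as solubility allows, with DMSO at 1% or less. Keep detergent low. If you use CHS, compare binding with less of it, since an anionic amphiphile may interfere with acidic ligands.

If the receptor itself is blurred or its partner is missing, the problem is more likely stability. Compare binding sites with total protein to get the active fraction. LMNG/GDN or nanodiscs may raise it, as may mini-G with a stabilising antibody fragment for agonists, or a rigid fusion and Fab for antagonists. Purifying through a tag on the partner enriches intact complexes.

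If the rejects are mostly damaged particles despite good binding in solution, work on the grids. Try gold supports, higher protein concentration and different ice thicknesses, screening off the Krios.

You may also be collecting more than you need. Reprocess a quarter and a half of the movies from an old dataset and see when the pose becomes unambiguous. Then use image-shift collection with live processing against your existing references, and stop at that point. Load several prescreened compounds per session.

I'd benchmark the changes on one solved ligand, then reserve structures for new chemotypes and surprising activity data, docking the close analogues. If 15% proves to be ordinary picking attrition, which is common for GPCRs, shorter collections and compound triage will be your main gains.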